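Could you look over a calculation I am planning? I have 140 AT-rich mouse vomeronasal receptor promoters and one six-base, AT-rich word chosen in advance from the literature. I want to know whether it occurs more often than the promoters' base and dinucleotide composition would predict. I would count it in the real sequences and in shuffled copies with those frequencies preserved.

Your calculation fits your question. Composition-matched backgrounds cause trouble during motif discovery in mouse olfactory receptor promoters, where the program MEME misses the real homeodomain motif when its background comes from surrounding DNA. Your word is already chosen, so no search can lose it, and composition is exactly what you want to control for.

Make 10,000 dinucleotide-preserving shuffles of the set. Divide the observed count by the mean shuffled count, and calculate p as (k + 1)/10,001, where k shuffles reach or exceed your count. Report those two numbers.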